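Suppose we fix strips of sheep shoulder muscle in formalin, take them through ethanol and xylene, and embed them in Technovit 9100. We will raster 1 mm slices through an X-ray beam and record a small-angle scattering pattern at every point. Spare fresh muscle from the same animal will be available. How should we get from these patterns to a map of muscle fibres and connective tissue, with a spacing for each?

The natural first attempt is to put fit windows at the native peak positions and label each pixel by the peaks it contains. To see why that fails, follow the signal from its source.

A repeat of length d scatters at q = 2π/d. Collagen's axial period D gives meridional orders at 2πn/D. The hexagonal myofilament lattice gives equatorial peaks with q proportional to √(h² + hk + k²), so q(1,1)/q(1,0) = √3.

The beam, however, meets processed tissue. In this resin the lattice spacings are about 0.7 of native, so the broadened muscle peaks appear at 1/0.7, or about 1.4, times their native q. Uniform shrinkage leaves their ratio unchanged.

Collagen's peaks survive formalin, ethanol and xylene, then vanish on embedding, for unknown reasons. Neither its toughness nor its behaviour in ethanol predicts this. The first attempt therefore misses connective tissue and misses or misassigns muscle peaks. The evidence comes from very little bovine muscle, so begin with your own sheep tissue.

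1. Prepare three pieces containing visible connective tissue: one unprocessed, one withdrawn just before embedding, and one fully embedded.
2. Scan them over a wide q range at the intended thickness and exposure, noting where peaks move or disappear. Even untreated post-mortem muscle sometimes lacks myofibril peaks.
3. Inspect summed meridional and equatorial profiles before fitting.
4. Where muscle peaks appear in the resin, fit two Gaussians, first trying 1.4 times the reference positions. Confirm a fitted ratio near √3.
5. Calculate d = 2π/q and report it as altered by processing. Never label a pixel collagen-free because it lacks collagen peaks.

Since this project needs both tissues and both spacings, make the main map from unembedded muscle, refrigerated in formalin and sealed against drying. That keeps the muscle peaks near native and the collagen period within 0.25% over 72 hours.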